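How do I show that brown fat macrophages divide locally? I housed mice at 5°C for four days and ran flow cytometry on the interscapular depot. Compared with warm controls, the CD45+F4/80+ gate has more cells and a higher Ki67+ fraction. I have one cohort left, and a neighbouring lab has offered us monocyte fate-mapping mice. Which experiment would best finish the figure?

Best answer: Spend that cohort finding out which cells are cycling. F4/80 also marks monocyte-derived dendritic cells, which expand in cold brown fat. Single-cell data place proliferation mainly in dendritic cells, so your extra macrophages and your extra Ki67 may belong to different populations. Fate mapping alone won't separate them, because monocytes produce both.

Exclude eosinophils and monocytes, then gate macrophages as CD64+MerTK+. Among the remainder, gate CD11c+MHCII+ dendritic cells, adding CD11b and CD209a for the monocyte-derived subset. Record each subset's count per depot and cycling fraction at both temperatures, and back-gate the Ki67+ cells onto these markers. Confirm with a two-hour EdU pulse on day three or four. Claim macrophage division only if labelling rises with dendritic cells excluded.

The dendritic cell explanation rests on transcripts from one depot and time point, without flow confirmation, so your panel could still reveal some macrophage division. For now, label both your counts and your Ki67 plot "F4/80+ myeloid cells" and name dendritic cells as likely contributors.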